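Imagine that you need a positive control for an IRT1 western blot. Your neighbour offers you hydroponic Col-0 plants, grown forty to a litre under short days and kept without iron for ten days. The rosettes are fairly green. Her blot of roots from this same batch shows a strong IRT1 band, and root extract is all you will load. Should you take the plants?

A snap verdict of "too green to use" would throw away a good control. Crowding does weaken leaf yellowing in iron-starved Arabidopsis, and when you want chlorosis, you give each plant 100–400 ml of solution with manganese and zinc at full strength. But ask yourselves what this lane is for. It needs root extract containing IRT1, and her blot already shows that this batch has it. Leaf colour plays no part in your result. So accept the plants, harvest the roots and load your control as usual.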